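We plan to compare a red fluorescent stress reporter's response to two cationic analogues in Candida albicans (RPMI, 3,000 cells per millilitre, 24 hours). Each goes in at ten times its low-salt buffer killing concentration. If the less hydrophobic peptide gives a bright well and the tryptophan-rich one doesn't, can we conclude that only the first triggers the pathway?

Best answer: Tryptophan's own fluorescence is ultraviolet, so it won't confuse your red channel. But you're assuming that equal scaling gives equal stress, and a conversion suited to one compound imposes that compound's behaviour on others. Respiratory inhibitors moved from human to mouse cells need very unequal adjustments, possibly because their binding sites differ.

Your factor suits salt-sensitive peptides. The dark well might simply contain no growing cells, leaving the pathway untested.

Though evidence is thin, a tryptophan-rich analogue can inhibit dilute cultures at its unadjusted buffer concentration, probably aided by salt tolerance, while a less hydrophobic relative needs thirtyfold more than its own. Find each peptide's 90% inhibitory concentration in your conditions. Compare reporter signal per intact cell at a quarter to a half of each, even if that means dosing below the buffer killing concentration.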